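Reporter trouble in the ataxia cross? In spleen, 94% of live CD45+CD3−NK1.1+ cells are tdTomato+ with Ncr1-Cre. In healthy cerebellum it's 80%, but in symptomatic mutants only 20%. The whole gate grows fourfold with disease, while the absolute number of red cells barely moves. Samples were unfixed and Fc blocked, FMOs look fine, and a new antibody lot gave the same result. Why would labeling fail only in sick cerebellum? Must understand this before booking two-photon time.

Your reporter is probably fine. Eighty percent of 100 cells and 20% of 400 are both 80 red cells, so something unlabeled has joined the gate, most likely activated microglia or macrophages.

These cells can express NK1.1 themselves in degenerating nervous tissue, which would fit your clean FMOs and persist through blocking and a new lot. That is unsettled and may vary by model, so check it in yours. Unwanted binding is also possible: the usual NK1.1 clone, PK136, is a mouse IgG2a, and standard CD16/32 block leaves CD64 free to bind it.

Overlay the red and non-red events in your existing files. Higher side scatter and dimmer CD45 would point to microglia, though bright CD45 doesn't exclude macrophages. Then stain two or three sick mice and controls for CD64, F4/80, CX3CR1, CD11b, NKp46 and CD122, with and without mouse serum added to the block. If the extra cells are positive for CD64 or F4/80 and negative for NKp46, exclude them even if their NK1.1 survives blocking, and labeling should return to 80% or better.

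Much less likely, they are lymphocytes that never expressed Ncr1 or escaped recombination. Surface NKp46 on non-red cells would suggest escape, making Ncr1-GFP worth trying. If it stays unclear, sort both fractions and compare Ncr1 with C1qa and Hexb by qPCR, adding Klrb1c to test for real NK1.1 expression.

Book the two-photon after that stain, but expect about as few red cells as in healthy cerebellum, ILC1s included. Image a Cre-negative symptomatic mouse first, because lipofuscin in phagocytes can pass for tdTomato.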